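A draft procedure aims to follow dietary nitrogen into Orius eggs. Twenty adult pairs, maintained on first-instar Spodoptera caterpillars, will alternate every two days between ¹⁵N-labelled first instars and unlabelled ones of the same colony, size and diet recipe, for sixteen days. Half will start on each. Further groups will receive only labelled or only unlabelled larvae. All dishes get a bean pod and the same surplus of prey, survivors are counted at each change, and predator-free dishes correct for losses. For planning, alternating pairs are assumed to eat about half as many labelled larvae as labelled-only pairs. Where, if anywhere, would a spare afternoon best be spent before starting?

The planning figure would fail if the bugs ate substantially more during one kind of period than the other. That can happen with alternating diets, when a predator holds back on unfamiliar or inferior prey and compensates once the better food returns. Here, though, both foods are the first instars they already live on, matched for colony, size and recipe. Nitrogen-15 is very unlikely to change how a caterpillar tastes or defends itself, so from the bug's side this is essentially sixteen days of the same food.

Timing could also skew the total, since appetite changes with age and egg production. But each pair gets four labelled and four unlabelled periods, and starting half on each balances that drift across the group. The equal surplus keeps supply from limiting intake. Caterpillars that die or eat one another could be mistaken for prey taken, which is what your predator-free dishes correct for. Orius can also kill without fully draining its prey, but should do so equally with both kinds.

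Could the counts all look right while the eggs mislead you? Nitrogen stored during a labelled period will probably enter eggs laid during an unlabelled one, so enrichment may lag and smooth out the switches. That is part of the movement of nitrogen you are setting out to follow, and your assumption concerns only larvae eaten. The bean pod supplies some unlabelled nitrogen, both directly and through caterpillars feeding on it, but it is present in every dish. The labelled-only group experiences that dilution too, and the unlabelled-only group gives you the background.

About half is thus a reasonable expectation, and the survivor counts will replace it with a measured value as the experiment runs. An afternoon's feeding trial would give a noisier estimate than the one you are already going to collect, and would not cover even one feeding period. Nothing here needs the spare afternoon, so start the procedure as drafted.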